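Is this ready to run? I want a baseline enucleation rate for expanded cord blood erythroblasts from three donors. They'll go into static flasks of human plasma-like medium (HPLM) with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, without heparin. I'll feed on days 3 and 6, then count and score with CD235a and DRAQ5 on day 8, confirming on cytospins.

People will ask about the missing heparin, but that is there to stop plasma clotting, and you're using serum.

More interesting is that your baseline comes from a single medium. When every culture sits in something that restrains it, the replicates agree on a figure that undersells the cells. That happens with erythroblasts in IMDM, where day 8 enucleation is around 20–30%, and even 10% plasma doesn't make up the deficit. Nobody knows which components are responsible.

To suffer that particular loss, though, you would have to be using such a base. Yours is HPLM, in which adult erythroblasts give over 50% and more cells than in IMDM. It works for cord blood erythroblasts, and your three supplements are sufficient at those amounts. Run it as written, with both feeds, and harvest on day 8.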